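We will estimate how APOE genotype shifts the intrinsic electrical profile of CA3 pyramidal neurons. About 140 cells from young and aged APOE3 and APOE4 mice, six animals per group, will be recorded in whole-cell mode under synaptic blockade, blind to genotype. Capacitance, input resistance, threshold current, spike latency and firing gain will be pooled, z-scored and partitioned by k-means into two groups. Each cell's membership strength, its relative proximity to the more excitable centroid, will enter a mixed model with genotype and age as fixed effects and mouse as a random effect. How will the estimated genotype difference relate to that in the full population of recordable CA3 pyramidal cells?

Let's imagine that our estimate turns out wrong despite good recordings and intact blinding, and walk backwards from the model. The mouse term handles cells sharing an animal, so we reach the clustering. K-means will give us two groups even if excitability is a smooth continuum, and another sample would give somewhat different centroids. That would matter if we were claiming two cell types or analysing only the excitable cluster. Here we keep every cell and give it a continuous score, so the centroids simply define a ruler, built without genotype labels and applied equally to everyone.

To change the answer, that ruler would have to swing substantially between samples. With about 140 cells, and with input resistance, threshold current and latency physically linked, we should have a fairly stable excitability axis. We can confirm that by resampling mice and repeating the scaling, clustering and model together.

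One step further back is the choice of cells, which blinding cannot fully protect. If fragile, hyperexcitable neurons die preferentially in aged APOE4 slices, we never see them. That could distort a claim about the intact hippocampus, but our target is recordable cells, which already excludes them. Properties also vary along CA3, but to create a bias we would have to patch systematically different positions in the two genotypes, which is unlikely with blind, consistent targeting.

So we should expect the estimate to track the difference in the full recordable population, with no substantial built-in inflation or shrinkage, and with uncertainty reflecting six mice per group. It is a difference in this composite excitability score, so we should show the five raw measures alongside it to convey its physical size.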